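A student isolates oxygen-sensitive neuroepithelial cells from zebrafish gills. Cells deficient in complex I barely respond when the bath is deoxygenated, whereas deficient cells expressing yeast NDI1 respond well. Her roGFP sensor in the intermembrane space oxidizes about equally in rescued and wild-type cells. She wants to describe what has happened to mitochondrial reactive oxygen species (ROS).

The usual reading takes a restored intermembrane signal to mean restored ROS handling, but that signal cannot reveal its own source.

Question 1. What might her recordings be hiding?

Answer. Matrix ROS could be moving in the opposite direction from normal. NDI1 points into the matrix, where it probably spills electrons when hypoxia leaves ubiquinone largely reduced. The resulting peroxide may cross the inner membrane and imitate the native signal.

Question 2. Which measurement would expose this?

Answer. She should put roGFP in the matrix, with no other GFP present, and image before, during and after hypoxia. Using background-corrected R = F400/F484, she subtracts baseline R from R before reoxygenation. A reversible positive change seen only with NDI1 indicates altered compartmentalization. The expectation comes from limited work in mouse glomus cells, so she must determine the direction in fish.

Question 3. Can wild-type fish expressing NDI1 represent the normal response?

Answer. No, they cannot. NDI1 appears to override native complex I, so their matrix may oxidize too. Her reference must be wild-type fish without the transgene.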